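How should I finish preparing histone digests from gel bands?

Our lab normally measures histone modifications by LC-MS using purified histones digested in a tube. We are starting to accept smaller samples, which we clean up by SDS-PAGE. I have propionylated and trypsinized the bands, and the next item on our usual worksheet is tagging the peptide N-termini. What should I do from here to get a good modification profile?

Histone profiles like these arise from two rounds of chemistry. Propionylation blocks free lysines before digestion, and phenyl isocyanate (PIC) then caps the N-termini that trypsin exposes. Molecules that miss the cap appear at another mass, draining the peaks you quantify. With gel extracts, the in-solution treatment of 1% PIC for 60 minutes misses enough to put rare marks at risk.

Raise both the dose and the time, since waiting longer may not suffice. Extract with 50% and then neat acetonitrile, without formic acid. Reduce to under 3 µl, add water to 9 µl, and buffer with 1 µl of 1 M triethylammonium bicarbonate (pH 8.5). In a fume hood, **add 3 µl of fresh 5% (v/v) PIC in acetonitrile and incubate for 90 minutes at 37 °C.** Finish with 8 µl of 1% trifluoroacetic acid, dilute, and desalt.

This recipe comes from a single lab, so try a disposable band first. Set N-terminal +119.0371 Da as a variable modification and see how much uncapped signal your abundant peptides retain.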